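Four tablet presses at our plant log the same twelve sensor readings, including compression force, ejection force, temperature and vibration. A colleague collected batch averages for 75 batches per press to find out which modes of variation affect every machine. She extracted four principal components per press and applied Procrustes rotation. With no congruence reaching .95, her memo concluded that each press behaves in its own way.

The memo's conclusion does not follow. Separately estimated loadings carry separate noise, and Procrustes rotation need not untangle plant-wide modes from machine quirks. Perfectly shared modes frequently fail this cutoff.

She should measure how much fit is sacrificed by requiring identical loadings. After standardizing per press, she should fit all presses together as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, giving C 4−s shared columns and each Bᵢ s private columns.

Pooled PCA supplies an initial C, and each press's residuals supply Bᵢ. Each cycle takes the SVD Xᵢ[C, Bᵢ] = UDVᵀ, sets scores Fᵢ = √75·UVᵀ, and re-estimates loadings by regression: all readings on shared scores for C, and one press's readings on its private scores for Bᵢ.

Once every s from 0 to 4 has converged, she should plot explained variance and locate where it levels off. If freeing one component helps substantially but freeing more hardly matters, three shared modes are supported.

This approach is unproven for so few machines and can merge similar quirks, so the revision should compare restarts and adjacent splits.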